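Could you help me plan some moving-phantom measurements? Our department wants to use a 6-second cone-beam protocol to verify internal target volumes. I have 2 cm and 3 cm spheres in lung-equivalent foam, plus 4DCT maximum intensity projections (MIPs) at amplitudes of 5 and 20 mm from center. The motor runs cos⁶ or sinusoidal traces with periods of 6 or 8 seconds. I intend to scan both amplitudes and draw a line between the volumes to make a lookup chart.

Each fast image is assembled from projections taken over roughly one breath. A cos⁶ target spends much of that time near exhale and appears elsewhere at only a few angles. With long travel, those other positions dissolve into smears that cannot be contoured. The volume drops suddenly, and a straight line would hide that drop.

1. Calculate the references. For diameter d and amplitude A, the resting volume is V = πd³/6, and the MIP should approach V + πd²A/2. The smaller sphere is 4.2 cc and sweeps 7.3 and 16.8 cc at your two settings.

2. Build the chart around two regimes. This matters most. For that sphere under cos⁶ motion, enter the MIP volume through 10 mm. From 15 mm, enter about 1.2V, or 5 cc, which is some two fifths of the MIP or less. Measure the gap in small increments.

3. Sweep the larger sphere separately. Collapse may begin once total travel exceeds the diameter, but the evidence covers only 2 cm targets on one scanner model. Both estimates are provisional at 3 cm.

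4. Keep the waveforms apart. A sinusoid loses only about a fifth at 15 mm, so it would flatter the protocol. Neither of your periods will prevent cos⁶ collapse, nor will another reconstruction algorithm. Metal artifact reduction may trigger it by 10 mm.

5. Standardize contouring. Apply −600 HU, then delete artifacts by hand without changing the lung window.

6. Repeat the 8-second-period runs. Each scan misses part of the cycle, so large-amplitude volumes can differ by a few cc.

7. Verify against the MIP after aligning the stationary phantom body. Expect Dice near 0.8 for intact envelopes and about half that for collapsed ones. Confirm with 60-second scans, even when the fast contour looks reassuringly dense.

Mark collapsed entries as unusable for defining motion, and do not assume the chart transfers to patients or soft tissue.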